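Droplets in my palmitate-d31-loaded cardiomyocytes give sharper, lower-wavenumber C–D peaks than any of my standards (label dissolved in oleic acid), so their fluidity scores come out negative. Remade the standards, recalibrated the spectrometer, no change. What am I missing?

You're probably missing an ordered standard. Label dissolved in oleic acid only covers liquid chains, while palmitate-loaded cells can make triglyceride saturated enough to pack tightly or crystallise. That gives sharper, lower C–D peaks, so negative scores just mean more ordered than your scale allows.

Adding more palmitic acid is unlikely to help, since it mixes unevenly and can miss the droplets' band shape. Use the phospholipids DOPC and DPPC-d62 instead, even though droplets are mostly neutral lipid. Mix them in chloroform from 0:1 to 8:1 in steps of 0.5, dry on calcium fluoride, and check that about ten positions per spot agree at room temperature. Fit droplets against the interpolated series and report the ratio as an index of order.

For a quick check, overlay pure DPPC-d62, which your droplets should resemble. Report any that still peak lower as out of range. Deuterated tripalmitin, alone or melted with triolein at about 75 °C and cooled, might extend the scale, but check the match and watch for phase separation.

The remaining question is when they became ordered. If you measure fixed or at room temperature, cooling may be responsible, so compare live cells kept at 37 °C throughout. Rewarming isn't equivalent, because crystals can persist to around 60 °C. Co-feeding oleate at 1:1 is a useful control and should bring scores back towards your range.

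If the sharp signal comes from angular or sheet-like regions with little neutral lipid staining, consider solid ER membrane beside the droplets, which palmitate also produces. Stain after Raman to avoid fluorescence.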